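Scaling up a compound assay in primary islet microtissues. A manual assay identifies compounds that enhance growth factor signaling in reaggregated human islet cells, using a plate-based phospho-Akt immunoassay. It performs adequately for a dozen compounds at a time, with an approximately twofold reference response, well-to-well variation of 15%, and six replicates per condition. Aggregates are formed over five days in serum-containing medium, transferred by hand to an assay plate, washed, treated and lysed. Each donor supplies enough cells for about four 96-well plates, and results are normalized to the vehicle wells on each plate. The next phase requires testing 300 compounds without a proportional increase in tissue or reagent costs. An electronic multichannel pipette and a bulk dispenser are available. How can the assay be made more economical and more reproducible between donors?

I would form, treat and lyse aggregates in one 384-well ultra-low-attachment plate, eliminating hand transfer. Dispense about 500 to 1,000 cells per well, keeping the suspension stirred, and wash by partial exchanges with the multichannel. Read low-volume lysates by HTRF or AlphaLISA, first confirming that smaller aggregates give enough signal.

Your window is too narrow for single wells, so try widening it with a two to four hour serum-free, low-glucose rest. Chronic mTOR/S6K1 feedback can also blunt human islet responses, so pilot 90 minutes of IGF-1 plus the mTOR-damping sensitizer MSDC-0160 (10 to 50 µM) as your maximal reference. This may not hold in every lab or in aggregates, so check that it beats IGF-1 alone. Then screen duplicates at 10 µM with growth factor near its EC30, and retest the best 20 to 30 with dose responses in three donors.

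Fix culture timing and serum lot, and scale results between growth-factor-only and maximal reference wells on every plate, since vehicle normalization ignores donor responsiveness. If miniaturization fails, prescreen in EndoC-βH1 cells and save islets for confirmation.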